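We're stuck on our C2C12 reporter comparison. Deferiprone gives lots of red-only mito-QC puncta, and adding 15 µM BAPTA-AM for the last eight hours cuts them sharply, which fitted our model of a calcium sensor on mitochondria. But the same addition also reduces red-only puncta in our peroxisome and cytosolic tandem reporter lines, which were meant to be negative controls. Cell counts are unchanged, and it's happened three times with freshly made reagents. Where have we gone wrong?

Probably in the dose. BAPTA-AM can inhibit autophagy generally even at the customary 10 µM, and your controls suggest it has at 15 µM, so this experiment can't establish a mitochondrial calcium sensor. Deferiprone also induces pexophagy, making peroxisomes a poor negative control.

The likeliest cause is blocked autophagosome formation, followed by impaired lysosomal fusion or acidification. Blot LC3 with and without BAPTA-AM, each with and without 100 nM bafilomycin for the last two hours, and run LysoTracker on bafilomycin-free wells. Reduced LC3-II accumulation suggests a formation block, while already high LC3-II suggests a late block, with weak LysoTracker implicating acidification.

Next, try 2 to 5 µM for four hours alongside a low-affinity BAPTA analogue to check for calcium-independent effects. C2C12 may have no selective dose, so accept one only if flux (normalised LC3-II with bafilomycin minus without) stays close to vehicle, with and without deferiprone. If the mitochondrial signal only falls when flux or the cytosolic reporter does, switch to knocking down your candidate sensor and rescuing with wild-type versus calcium-binding mutant protein.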